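Mutating an ion channel is meant to reveal where a drug binds. In the acid sensor ASIC3, certain external mutations abolish amiloride's effect on desensitization, the channel's shutdown in sustained acid. Yet they also alter that shutdown without any drug, so they may have damaged the response and left the binding site intact.

Immunologists similarly deplete Sec22b to interrupt one delivery route in dendritic cells. Endosomes carrying the enzyme IRAP can vanish too, possibly through misrouting. Since these also support antigen presentation, the route may receive too much credit. In both cases, an intervention is known by one effect but has others.

**Worked case**

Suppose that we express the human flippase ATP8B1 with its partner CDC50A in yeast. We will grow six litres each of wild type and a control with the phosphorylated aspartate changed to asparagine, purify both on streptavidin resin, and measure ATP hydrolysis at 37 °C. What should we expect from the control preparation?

The equal cultures assume that a catalytic residue matters only for catalysis, although residues can also support folding or assembly. The substitution corresponds to the channel mutation or the knockdown, and the amount of complex to the unexamined gating or endosomes. We should expect an inactive pump, but suspect that there will be little of it. Contaminants bound to it would then be scarce too, and their missing activity could be credited to ATP8B1.

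The suspicion has a specific basis. In yeast Drs2p–Cdc50p, the aspartate mutation D560N greatly reduces expression and yield of both subunits, for unproven reasons. The dephosphorylation mutant E342Q purifies at wild-type levels and is the better inactive control.

The human pump may differ, so make its equivalent glutamate-to-glutamine mutant too, and test all three in small cultures. Blot equal membrane protein for both subunits, then purify and calculate r, mutant yield per litre divided by wild-type yield. Each control needs six litres divided by r. Prefer the glutamate mutant if it proves inactive and its yield is normal.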